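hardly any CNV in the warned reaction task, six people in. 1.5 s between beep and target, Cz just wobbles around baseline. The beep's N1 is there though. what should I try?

Check your high-pass filter first. The CNV is slow enough that a cutoff of 0.5 or 1 Hz can remove most of it while leaving the N1 intact. Reprocess the raw data at 0.05 Hz or lower (0.1 at most), and if you filtered at 1 Hz for ICA, apply those weights to the gently filtered copy. Check the amplifier's setting too, since filtering at acquisition can only be fixed for future sessions.

Next, look at the reference and baseline. Use averaged mastoids or earlobes, because a nearby reference or an average of few channels can cancel much of the signal at Cz. Epoch from 200 ms before the beep to 2 s after, baseline before the beep rather than the target, and turn off detrending. With 40 or more clean trials each, six people should show a ramp reaching roughly 5 to 15 microvolts negative in the last 500 ms before the target.

If it's still flat, they may not be preparing. Add some unwarned trials and see whether the beep actually speeds responses. If it doesn't, use a response deadline with RT feedback, and keep catch trials to about 10%.

Before booking anyone else, record a motivated colleague for 60 trials in DC mode or at the lowest cutoff available. Keep the room cool, as sweat drift easily swamps a CNV.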